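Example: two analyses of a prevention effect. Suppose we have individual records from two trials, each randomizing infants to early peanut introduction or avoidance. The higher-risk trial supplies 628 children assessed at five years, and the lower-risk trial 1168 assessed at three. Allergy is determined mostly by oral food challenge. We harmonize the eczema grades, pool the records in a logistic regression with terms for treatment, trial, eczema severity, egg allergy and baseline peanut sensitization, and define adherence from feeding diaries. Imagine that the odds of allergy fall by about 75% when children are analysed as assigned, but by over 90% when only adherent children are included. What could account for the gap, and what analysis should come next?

Let's start with what each number measures. The 75% compares randomized groups, so it estimates the effect of advising early peanut. Children who ate little of it still count as treated, which dilutes the effect of eating it. The figure above 90% removes that dilution, but gives up randomization.

Now we ask who drops out. An infant who is already becoming allergic may react to peanut or refuse it, and so become nonadherent, while the same infant in the avoidance arm adheres easily. We would then be removing future cases from one arm only. How many would it take? Roughly, with 100 cases under avoidance and 25 under introduction, selectively losing 15 takes us to 90%, before allowing for smaller denominators. That is quite plausible, and baseline adjustment cannot capture symptoms that emerge later.

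Could unrecorded differences between the cohorts mislead us? Each trial randomized its own children, and our trial term absorbs differences in background risk, including age at assessment, so these do not confound treatment. The effect itself could differ between trials, and restricting to adherers could shift their weights, but trial-specific estimates will show that.

So the gap probably reflects both real dilution and selection of adherers. Next we should estimate the complier average causal effect, using assignment as an instrument for consumption and keeping all assessed children. We do this within each trial, on the risk scale, and then combine. This assumes that assignment acts only through consumption, so we vary the adherence threshold to allow for benefit from partial intake. We would expect protection among compliers somewhat above 75%, while keeping 75% as the effect of the advice.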